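When you use caged translation-blocking morpholinos to knock down polarity proteins in zebrafish photoreceptors, you might expect to uncage just before differentiation begins at about 52 hours post fertilization (hpf). However, uncaging at roughly 42 hpf or later gives little or no phenotype at 4 days, although the evidence is anecdotal.

Uncaging pard3 or prkci morpholinos at 30 hpf cuts the apical fraction of photoreceptor length by more than half. It also costs cells. Expect to lose about half the rods with pard3, three quarters with prkci, and nearly all with prkci and prkcz together, which leaves too few photoreceptors to assess cilia.

One guess is that late uncaging leaves too little time for the cage to degrade, the morpholino to bind and existing protein to turn over. Alternatively, UV may penetrate older, pigmented eyes poorly, or early knockdown may act on progenitors. A required lead time therefore isn't established, here or for other genes, tissues and caging chemistries.

For these targets, caged with a photocleavable sense strand, proceed as follows.

1. Irradiate at about 30 hpf by default. Allow at least 20 minutes of UV, since it isn't established that 10–15 minutes suffices.
2. Compare with injected, unirradiated siblings at 4 days, because caging may leak over several days. The timing is working if apical domains shrink, retinal layers stay intact and enough photoreceptors remain to score.
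3. Stain for the target protein before trusting a negative result.
4. If the default doesn't suit your experiment, check depletion first. Irradiate at 30 and 42 hpf, with and without pigment suppression, and stain 10 and 22 hours later beside unirradiated controls. Slow loss at both ages supports a long lead. Loss after late uncaging only in unpigmented embryos calls for better light delivery. Prompt loss with a phenotype only after early uncaging points to an earlier developmental role.
5. If depletion is slow, pilot 24, 30, 36 and 42 hpf and choose the latest effective time, though the benefit isn't established.

Intervening just before differentiation still works when you inhibit atypical protein kinase C (PrkC) directly. Myristoylated PKCζ pseudosubstrate inhibitor, applied at 3 µM from 50 hpf, reduces the apical fraction by about 40% at 4 days. Treatment at 24 or 36 hpf kills embryos within hours. The inhibitor is working if larvae stay healthy and apical domains shrink relative to DMSO and non-myristoylated peptide controls.

Injecting 1.2–1.5 ng of ordinary pard3 morpholino into one-cell embryos roughly halves the apical fraction at 5 days, largely sparing layering and differentiation but causing variable cyclopia.

To block PrkC late, start with the inhibitor at 50 hpf. For timed Pard3 or PrkCi knockdown, uncage at about 30 hpf.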